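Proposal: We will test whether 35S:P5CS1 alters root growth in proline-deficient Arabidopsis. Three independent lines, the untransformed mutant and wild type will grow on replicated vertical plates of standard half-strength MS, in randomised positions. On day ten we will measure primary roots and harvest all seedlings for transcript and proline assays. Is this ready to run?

Review: The comparison depends on a transgene still working when the phenotype develops, so I looked for any interval in which it could stop unnoticed. With this construct, that can happen around flowering: a strongly expressing rosette may go on to make flowers with mutant levels of proline, which makes a failed pollen rescue meaningless. Such experiments can call for 100 mM NaCl twice weekly once flowering begins.

That difficulty requires plants to reach the reproductive stage. Yours are harvested at ten days, and expression and proline are measured in the very seedlings whose roots are scored. There is no later stage for those assays to misrepresent, and salt would itself change root growth. Run the experiment as written, on standard medium with no added NaCl.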